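Can a result be too complete? Think, dear student, of TKS5, a protein that leaves endosomes entirely when two residues in its lipid-binding domain are changed. Losing lipid binding alone barely shifts it. The second change severs its association with a protein partner, and lipids get the credit. A tool that breaks two things makes either look indispensable. Now to your project.

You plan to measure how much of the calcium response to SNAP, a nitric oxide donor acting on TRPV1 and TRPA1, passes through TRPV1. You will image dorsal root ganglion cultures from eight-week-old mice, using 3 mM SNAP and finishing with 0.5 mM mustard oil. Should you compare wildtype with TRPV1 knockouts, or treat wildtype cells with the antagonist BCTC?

Either way, you will equate what vanishes with what you targeted. But cellular parts sustain one another, so more may vanish than you intend. Read calcium entry through TRPV1 for lipid binding, and upkeep of TRPA1 for the protein contact: the knockout may be your double mutant, overstating TRPV1's share. That upkeep is only a hypothesis, and we have no residue that separates the roles, so your finer tool must be a briefer intervention.

Choose BCTC, at 1 µM from three minutes before SNAP. It largely preserves the slow TRPA1 responses that deletion can all but eliminate, a loss your strong mustard oil dose could miss. The evidence is slender, and other groups find many knockout neurons responsive to lidocaine or hemin, so run a small knockout pilot too, scoring amplitudes as well as counts. If only deletion removes the slow responses, base your estimate on the blocker.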